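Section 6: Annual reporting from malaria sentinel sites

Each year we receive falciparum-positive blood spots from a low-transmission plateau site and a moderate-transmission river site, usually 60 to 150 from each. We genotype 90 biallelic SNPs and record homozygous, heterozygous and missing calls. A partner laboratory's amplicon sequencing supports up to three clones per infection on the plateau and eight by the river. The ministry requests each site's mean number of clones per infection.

The usual approach is to run THE REAL McCOIL's categorical method with one generous maxCOI everywhere. At low transmission, this can give very high estimates to single-clone samples with no heterozygous calls, inflating the mean.

1. Set maxCOI to each site's highest independently supported count, currently 3 and 8, and keep M0 within it. Realistic caps reduce the error, and a shared rule keeps the choice consistent.
2. Tabulate missing, heterozygous and homozygous minor-allele fractions per sample. Many missing or minor-allele calls mark the vulnerable samples.
3. Compare observed heterozygosity with the average of 1 − p^m − (1 − p)^m over called loci, for allele frequency p and estimated clone count m. A large shortfall makes a high estimate suspect.
4. Repeat with other caps and starting values, because this guidance rests on simulations with known maxima. Jumps in homozygous samples are artifacts, while well-supported heterozygous samples at the cap justify raising it.
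5. Report several caps for any new site lacking independent genotyping, since guessing low hides complex infections. Do not carry tight caps into high-transmission sites.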